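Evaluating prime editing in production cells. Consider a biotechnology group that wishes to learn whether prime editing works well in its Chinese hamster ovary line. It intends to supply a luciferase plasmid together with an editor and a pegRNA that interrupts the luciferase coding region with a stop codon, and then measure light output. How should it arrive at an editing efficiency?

Most people would first calculate the light lost relative to a non-targeting guide. That credits every loss to editing. In HEK293T cells, a targeted nickase without reverse transcriptase gives modestly less plasmid-encoded fluorescent protein than a non-targeted editor, and hamster cells should be checked for the same risk. Test editor and nickase, each with targeting and non-targeting pegRNAs, keeping backbone and DNA amounts matched. Lower output from the targeted nickase than from its non-targeted partner reveals targeting background. Then sequence the amplicon, and report efficiency as the share of all mapped reads with the intended edit and no indels.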